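A placental gene read mostly from the mother's copy looks like one whose paternal copy is silenced. But maternal cells cling to the fetal tissue and contribute their own RNA, so the bias can recur in every replicate without any silencing.

Similarly, selenite stuck to the outside of plankton survives saline rinses and is reported as internal, however many cultures are extracted. Both measurements include an adhering layer.

Exercise.

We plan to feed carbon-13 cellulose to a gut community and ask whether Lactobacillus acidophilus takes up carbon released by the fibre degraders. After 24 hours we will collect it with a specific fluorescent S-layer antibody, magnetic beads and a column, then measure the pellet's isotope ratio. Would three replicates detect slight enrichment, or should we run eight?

Solution. Uptake is being judged from a whole pellet, where attached material counts as incorporated. Heavily labelled degraders stuck to the target would act like the maternal cells or surface selenite, inflating its apparent uptake. Eight replicates would only estimate that error more precisely.

Antibody specificity does not exclude adhering species, so deal with them first. Once antibody and beads are bound, remove any serum and digest with 0.25% trypsin-EDTA at 37 °C for 15 minutes, then run the column. This can shed neighbours without sacrificing fluorescence or capture. The evidence is narrow, so pilot it with and without trypsin, checking recovery by cytometry and purity by plating and sequencing. Choose the replicate number from the scatter among clean preparations.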